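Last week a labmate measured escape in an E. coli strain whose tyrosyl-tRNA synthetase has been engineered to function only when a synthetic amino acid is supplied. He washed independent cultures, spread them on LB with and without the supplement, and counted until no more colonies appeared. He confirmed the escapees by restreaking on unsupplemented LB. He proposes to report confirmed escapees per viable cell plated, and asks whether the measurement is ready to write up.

The supplement in this strain sustains an enzyme of protein synthesis, and the supply of cell-wall precursors is intact. That determines whether LB is a reasonable place to count.

LB can undercount escape when containment depends on a wall building block such as D-alanine or diaminopimelate. Partial escapees then probably have walls too weak to keep them from bursting, and parallel plates containing sucrose and magnesium are needed. A cell that partly restores its synthetase activity may grow slowly, but it has no comparable shortage of wall material. He has already allowed for slow growth by waiting for the counts to settle, and nothing here calls for osmoprotective agar.

He should proceed as planned. For each culture, he should divide confirmed escapees by the viable cells plated, calculated from the supplemented plates, and report the frequency with a confidence interval across cultures. A culture without escapees gets a 95% upper bound of three divided by cells plated. With the medium, temperature and incubation time stated, the measurement is ready to write up.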